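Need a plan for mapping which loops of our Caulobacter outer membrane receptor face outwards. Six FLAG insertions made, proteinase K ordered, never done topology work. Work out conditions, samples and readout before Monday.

I'd pair proteinase K shaving with intact-cell anti-FLAG staining, because outward loops often resist protease. First, check that all six variants express and, ideally, complement the knockout, and map the insertions onto an AlphaFold model to predict fragment sizes.

Include untagged receptor and a periplasmic FLAG control. Use an rsaA mutant if available, since the S-layer can block antibodies. Grow in PYE at 30 °C to OD600 0.4 to 0.6, then gently resuspend at OD 1 in PBS with 1 mM MgCl2. Avoid EDTA, which damages the envelope.

Pilot one variant and the periplasmic control with 0, 50 and 200 µg/ml proteinase K for 30 minutes at room temperature. Choose the highest dose that spares the control, then run every strain untreated, digested intact, and digested after lysis with 1% Triton X-100 and sonication. Stop with 5 mM fresh PMSF for 10 minutes on ice, wash the intact cells, and boil everything immediately in hot sample buffer. Blot for FLAG and, if possible, the receptor itself. Ideally, probe the same samples for a soluble periplasmic protein and count only loss clearly exceeding that marker's, since a separate control strain can't show whether an insertion makes cells leaky.

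Stain unfixed cells with M2 anti-FLAG at about 5 µg/ml and a fluorescent secondary, with fixed, permeabilised cells alongside.

Intact-cell staining is your strongest evidence for an outward loop. Band loss supports it, but could reflect cutting elsewhere. Negatives are inconclusive, so follow those up with single cysteines and a membrane-impermeant PEG-maleimide.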